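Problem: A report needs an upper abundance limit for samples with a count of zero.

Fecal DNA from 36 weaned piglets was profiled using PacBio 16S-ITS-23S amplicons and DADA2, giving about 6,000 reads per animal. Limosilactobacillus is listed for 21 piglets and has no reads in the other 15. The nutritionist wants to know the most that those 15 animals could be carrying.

A quick answer of "below 0.05%" could be too low by a hundredfold or more. It comes from 3/N, whereas N reads support only about 3/(N × r), and relative recovery, r, may approach zero. Even a genus forming a tenth of one piglet's community can go unseen while registering in its penmates.

Remedy: Retest the 15 extracts by genus-specific and total bacterial qPCR, including known positives and extraction blanks. Where the target clearly exceeds the blanks, mark the sequencing result as falsely negative. Elsewhere, report the validated qPCR detection limit divided by total 16S copies.

Diagnosis: Classify reads from before length filtering and denoising, and look among unassigned variants and related lactobacilli. Finding nothing does not rule out amplification failure. Not every laboratory sees such losses, and their frequency is unknown, so process a mock community containing pig isolates. Recovering them validates those isolates alone.

If retesting is impossible, report "not detected" with the read count and no percentage. Explain that abundant taxa can be missed, and give prevalence as at least 21 of 36.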